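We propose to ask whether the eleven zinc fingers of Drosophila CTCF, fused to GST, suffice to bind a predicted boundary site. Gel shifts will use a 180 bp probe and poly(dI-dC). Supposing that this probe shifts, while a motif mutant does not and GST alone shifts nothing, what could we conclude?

Review: Most readers will ask about sticky protein or binding by the tag, but the mutant probe and GST lane answer both. I paused longer over the use of a fragment. A piece of a protein can lose supporting contacts or shape, and so fail to hold a real partner. Similarly, a mutant cytokine that barely binds one isolated receptor chain may still bind whole cells, probably through another chain.

Fly CTCF's fingers do miss sites that the full-length protein binds, so their negatives are inconclusive, and screens need full-length GST-CTCF. That error, however, requires a conclusion drawn from absent binding. Yours would rest on a shift, and even if the intact protein bound more tightly, the fingers would still have sufficed. Proceed as proposed, and conclude from that result that they bind this motif specifically in vitro.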